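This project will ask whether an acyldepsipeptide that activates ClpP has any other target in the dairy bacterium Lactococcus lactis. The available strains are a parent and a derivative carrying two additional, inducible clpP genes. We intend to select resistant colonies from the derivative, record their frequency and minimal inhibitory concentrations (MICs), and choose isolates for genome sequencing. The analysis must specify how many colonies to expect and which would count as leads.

Expected yield. We will budget for the parent's resistance frequency. Multiplying per-copy frequencies assumes that all three genes must mutate. In one engineered Bacillus subtilis strain, however, two extra expressed clpP copies leave acyldepsipeptide resistance at roughly the single-copy level, about one per million cells, with just one copy mutated per clone. That behaviour is not established for L. lactis, so a pilot will precede the full selection.

Step 1. We will determine the MIC of the parent and of the induced derivative. Independent cultures of each will be plated side by side on the same drug, at the same multiple of each strain's own MIC. Dilutions on drug-free agar will give viable counts.

Step 2. For each culture, we will divide resistant colonies by viable cells plated. Similar frequencies in the two strains will mean that the extra genes have failed to mask target mutations. This comparison decides whether scaling up is worthwhile.

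Step 3. We will compare ClpP protein levels with and without inducer, each with and without drug, and judge dosage from the drug-exposed samples. In the B. subtilis strain, the added copies look well expressed until the drug induces the native gene, which then far outproduces both together. This measurement is diagnostic, since correcting such an imbalance has not been shown to restore masking.

Step 4. We will group isolates by MIC and sequence all three copies and their promoters in isolates from every group. Intermediate resistance will not count as evidence of another target. In B. subtilis, native-copy mutants are highly resistant, while added-copy mutants have much lower MICs that are still far above the parent's.

Decision. We will scale up only if the pilot shows a clear fall in frequency. Each colony will be scored as a clpP mutant until sequencing shows otherwise, and isolates with all copies and promoters intact will go forward as leads.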